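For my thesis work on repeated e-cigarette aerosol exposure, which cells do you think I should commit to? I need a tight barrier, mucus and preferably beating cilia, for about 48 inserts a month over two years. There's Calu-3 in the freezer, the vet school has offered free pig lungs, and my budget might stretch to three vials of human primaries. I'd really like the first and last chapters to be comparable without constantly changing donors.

I'd commit to human primary bronchial cells, buying three donors with proven ciliation at air-liquid interface (ALI). Your 1,150 inserts need about 60 million cells at 50,000 per 6.5 mm insert, which is realistic from three vials.

- Expand in PneumaCult-Ex Plus and bank about 30 vials per donor at P2 or P3.
- Thaw monthly and seed at a fixed passage, ideally P4 or earlier.
- Use one donor throughout, confirming key findings in the other two.
- Check each bank for barrier, mucus and beating after 28 days at ALI.

Price the medium and inserts first, as they'll cost more than the cells. If expansion disappoints, request BCi-NS1.1, an immortalised line that can ciliate. Calu-3 suits dose finding but lacks useful cilia, while pig lungs provide cheap practice.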